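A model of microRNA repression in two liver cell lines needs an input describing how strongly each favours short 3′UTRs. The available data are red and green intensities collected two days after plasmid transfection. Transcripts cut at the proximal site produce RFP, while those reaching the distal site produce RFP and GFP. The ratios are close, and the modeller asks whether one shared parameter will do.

Remeasure with a piggyBac-integrated reporter before sharing the parameter. The reason follows from how the signals arise.

Suppose a cell contains N reporter transcripts, of which a fraction p are short. If both isoforms yield RFP equally, red is R = aN and green is G = bN(1 − p), where a and b are signal yields. Therefore:

log2(R/G) = log2(a/b) − log2(1 − p).

A control without the proximal site gives log2(a/b) for each line. Subtracting it leaves S = −log2(1 − p).

Expression level and signal yields have cancelled, but p still belongs to the template being transcribed. Transient plasmids can give similar values of p in lines whose chromosomal genes differ, perhaps because processing is coupled to transcription. Normalisation cannot restore a difference that the template never produced.

Hence the template must change. Integrate reporter and control, select three pools of each per line for about two weeks, and calculate S from the medians of RFP-positive cells. Support for this remedy is still sparse, so check the ordering against endogenous 3′-end data before fitting the model.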